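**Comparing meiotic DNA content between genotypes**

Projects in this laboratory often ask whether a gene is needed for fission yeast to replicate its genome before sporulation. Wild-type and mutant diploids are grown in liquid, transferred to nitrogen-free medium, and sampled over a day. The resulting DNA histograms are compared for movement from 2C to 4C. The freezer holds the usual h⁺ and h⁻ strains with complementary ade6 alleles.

Build your diploids from nonswitching parents, with antibiotic selection for each mat1 allele. The usual ade6 cross yields some cells expressing a single mating type, which mimic 2C arrest, and some that mate, which swell the upper peaks.

1. Start with prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 strains, so that mating type stays fixed.
2. Place natMX beside one allele and hphMX beside the other, so that selection retains both. Delete your gene in each parent using a third marker.
3. Cross on malt extract, then transfer to yeast extract with both antibiotics a day later. Use colonies promptly, before they sporulate.
4. Grow from OD600 0.025 to 0.3–0.5 in minimal sporulation medium containing nitrogen and no amino acids. To induce meiosis, give three nitrogen-free washes and resuspend at 0.5.
5. Verify that map3 and mam1 reporters come on together, because bulk PCR cannot reveal mixed expression.
6. Remove clumps by gating and examine the cells, since 4C content alone does not prove meiosis.

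If conventional diploids are unavoidable, analyze only small starved cells expressing both reporters.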